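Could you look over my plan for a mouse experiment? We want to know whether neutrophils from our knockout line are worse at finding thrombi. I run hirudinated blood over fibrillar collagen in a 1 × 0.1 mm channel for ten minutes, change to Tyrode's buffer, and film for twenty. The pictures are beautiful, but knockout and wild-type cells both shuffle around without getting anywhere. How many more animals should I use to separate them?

Aimless tracks can arise when buffer replaces blood. Thrombi stop growing, their attractant signal probably fades, and even healthy neutrophils slow and stop heading upstream. More animals cannot repair that.

Label the blood directly, grow thrombi for ten minutes, and film for twenty with whole blood still flowing at 100 s⁻¹. Your channel needs 10 µL/min, so load 0.3 mL plus dead volume.

The washout evidence is limited and mice may differ, so check wild-type blood with and without the switch. Compare genotypes only once wild-type cells show an upstream bias.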